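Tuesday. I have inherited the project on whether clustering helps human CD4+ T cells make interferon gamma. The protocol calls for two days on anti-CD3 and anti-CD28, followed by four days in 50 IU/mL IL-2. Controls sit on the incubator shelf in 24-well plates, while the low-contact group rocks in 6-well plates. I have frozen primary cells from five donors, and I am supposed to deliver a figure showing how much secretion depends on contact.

Subtracting rocked from static would assume that both groups stay equally activated. I shouldn't count on that. Rocking can pull down CD25 and ICAM-1 even after activation and with IL-2 present, perhaps because clusters supply local signals, though that explanation is untested. Interferon gamma rises with activation, so I could easily overstate what contact does directly.

The baseline comes first, then. I'll activate each donor's cells as one pool and stain both markers at the split, day two and day four. I want intensity for all live singlets, since cells can fade without turning negative. For each donor I'll take log2(rocked / static), anticipating a negative number. The evidence is thin and not every lab agrees, so I'll pilot this and let the mean and spread set my donor count.

The plates also need fixing. Wider wells can reduce contact without any motion, so I need static 6-well controls at matching volume and density. I'll check clusters and viability too.

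If the markers drop, my legend will say "combined effect of agitation, contact and activation." Static wells with LFA-1 blocked will give me a separate test of contact.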